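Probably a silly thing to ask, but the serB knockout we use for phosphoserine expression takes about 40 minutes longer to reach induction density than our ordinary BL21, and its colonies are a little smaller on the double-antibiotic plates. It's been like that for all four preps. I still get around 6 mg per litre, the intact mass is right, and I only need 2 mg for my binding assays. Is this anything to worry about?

No, this is nothing to worry about. The serB knockouts commonly grow a little more slowly than ordinary BL21, because they cannot make their own serine by the usual route and they accumulate phosphoserine. Maintaining the plasmids under two antibiotics adds to the burden, so a 40 minute lag and slightly smaller colonies are just what I would expect.

What matters is that the behaviour has been the same across four preps and the product has the right mass. At 6 mg per litre, a 500 mL culture should give about 3 mg, which covers your assays. Grow a litre if you would like spare material for repeats from the same batch.

Keep the protocol as it is, induce by optical density rather than by the clock, and allow the extra time in your day. Freeze the protein in single-use aliquots and go ahead with the binding assays.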